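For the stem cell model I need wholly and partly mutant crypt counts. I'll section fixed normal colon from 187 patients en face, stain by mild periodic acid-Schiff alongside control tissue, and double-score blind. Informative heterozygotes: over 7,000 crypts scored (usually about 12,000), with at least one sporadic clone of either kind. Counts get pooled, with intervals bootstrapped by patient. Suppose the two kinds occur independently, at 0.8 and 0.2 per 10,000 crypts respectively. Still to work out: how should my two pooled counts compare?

Mild periodic acid-Schiff stains sialomucins that lack O-acetyl groups. A heterozygote has one active allele for O-acetylation, so the background is unstained, and a stem cell that loses this allele produces magenta goblet cells. Cut en face, a crypt looks partly mutant while that clone competes with its neighbours, and wholly mutant once it has taken over. Low-acetylating homozygotes stain throughout, while high-acetylating homozygotes need two hits and almost never show a clone. A sporadic clone therefore identifies a heterozygote.

At 12,000 crypts, I expect 0.96 wholly and 0.24 partly mutant crypts per heterozygote, or 1.2 altogether. With Poisson counts, about 30% of true heterozygotes will show neither and be excluded.

Could requiring a clone skew the comparison by selecting clone-rich patients? It would have to favour one kind over the other. Here either kind qualifies, and the patients it excludes would have added zero to both totals, so the pooled counts are exactly what they would have been with those patients included. With independent occurrence at these rates, each clone has an 80% chance of being wholly mutant, however many its owner has. Only the number of crypts in the denominator shrinks. That raises both per-crypt frequencies roughly 1.4-fold, but cancels from their ratio.

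**I should expect about four wholly mutant crypts for every partly mutant one.**

For scale, if roughly 80 of the 187 patients are heterozygous and adequately sampled, about 56 will be informative, yielding around 77 wholly and 19 partly mutant crypts. The smaller count dominates the sampling error, so the patient bootstrap should give a 95% interval of very roughly 2.5 to 7 around a ratio of 4. The pooled ratio can go into the model without a correction for the inclusion rule.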